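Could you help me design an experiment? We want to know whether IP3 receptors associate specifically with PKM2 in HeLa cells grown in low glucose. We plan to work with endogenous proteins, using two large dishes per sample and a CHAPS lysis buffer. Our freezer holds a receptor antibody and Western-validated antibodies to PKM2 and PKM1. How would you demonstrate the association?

Your claim rests on telling two nearly identical proteins apart while folded, with tools vetted on unfolded ones. Labels taken into new territory often turn out to be shared, and everything they collect gets attributed to the named target. Mouse pain researchers meet this when a method for deleting microglia also deletes pain-promoting macrophages in sensory ganglia.

Your bystander is PKM1, which differs by one exon. An anti-PKM2 that is clean on Westerns can precipitate PKM1 and IP3 receptors even from PKM2-knockout HeLa cells, so a simple pulldown could overstate isoform specificity.

Do the co-IP, but probe input, IgG and IP lanes for receptor, PKM2 and PKM1, with the isoforms on duplicate membranes. Include PKM1 even if the input looks empty, since the beads concentrate it. Run PKM2-knockout lysate alongside. If receptor and PKM1 stay in that input but vanish from the pulldown, recovery depends on PKM2. If both remain above IgG, leave the isoform open and switch to an antibody validated by knockout IP.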